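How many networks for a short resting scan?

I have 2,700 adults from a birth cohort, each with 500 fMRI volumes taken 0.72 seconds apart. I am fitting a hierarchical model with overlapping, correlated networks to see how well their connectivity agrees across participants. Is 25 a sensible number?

Try 100–150 in stochastic PROFUMO. With a cohort that big, expect sparser connectivity and much closer agreement, even from 500 volumes. At 25, different signals probably have to share a time course, which generates bogus edges. Going higher preserves your broad networks and adds overlapping modes for their pieces.

Do count the real, non-empty modes afterwards, in both group and participant maps. Classic PROFUMO can wipe out all but roughly 40, and swapping versions may not rescue them. Agreement doesn't prove accuracy, so recheck it with time courses estimated without the group prior.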